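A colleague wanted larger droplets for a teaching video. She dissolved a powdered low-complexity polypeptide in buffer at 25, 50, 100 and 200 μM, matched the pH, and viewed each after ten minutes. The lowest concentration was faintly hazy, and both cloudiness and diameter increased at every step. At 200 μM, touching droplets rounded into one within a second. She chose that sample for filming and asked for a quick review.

Her choice is sound. High concentration causes trouble when a sticky domain stalls on dissolving, leaving tiny droplets that fail to merge and sometimes a deceptively clear sample. Here, droplets in the most concentrated sample fuse within a second, so they have plainly not stalled. Their steadily increasing size and turbidity fit a freely equilibrating condensate, in which more protein simply supplies more dense phase. She should go ahead at 200 μM, keep the same buffer and timing, and record the video.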